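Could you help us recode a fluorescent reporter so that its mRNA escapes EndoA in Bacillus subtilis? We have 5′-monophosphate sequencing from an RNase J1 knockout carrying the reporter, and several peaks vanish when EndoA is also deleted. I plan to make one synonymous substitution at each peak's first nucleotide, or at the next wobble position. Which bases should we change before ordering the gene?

Relocate the cuts first, or your substitutions may miss the recognition motifs. EndoA leaves unligatable 5′-hydroxyls. In your knockout, these become visible after an unknown activity removes two nucleotides and leaves a monophosphate, so the peaks lie downstream of the cuts.

Take each cluster's most upstream peak and step back two nucleotides. The likely cut is immediately before that base. Later peaks may just reflect further trimming. Find the EndoA motif spanning the corrected cut, confirm the end with a kinase-treated library, and put your synonymous change inside that motif.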